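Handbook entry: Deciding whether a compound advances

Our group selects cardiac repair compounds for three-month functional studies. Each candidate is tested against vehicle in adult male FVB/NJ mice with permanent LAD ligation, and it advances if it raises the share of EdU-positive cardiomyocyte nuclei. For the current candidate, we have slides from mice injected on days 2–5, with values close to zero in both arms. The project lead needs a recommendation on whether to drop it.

Withhold the decision until the comparison covers the period when muscle responds. Untreated mice of this kind reach their maximum near days 12–15. Since EdU is cleared quickly, opening-week doses register around a tenth of that level or less, and two nearly empty counts cannot show that a compound is inactive.

1. **Map both arms over three weeks.** Pilot staggered four-day labeling periods. The untreated peak is only approximately known, and a compound that shifts it could look helpful or harmful at a single window.
2. **Anchor the main comparison on days 12–15.** Inject 200 µg EdU intraperitoneally daily and harvest on day 17. If the pilot shows another peak, add that window to both arms with the same dose and two-day delay, so that values remain comparable.
3. **Standardize sectioning.** Start at the ligature and collect five levels 500 µm apart to limit sampling bias.
4. **Establish identity inside the nucleus.** Run Tnnt2 intronic RNAscope, preferably with 20 probe pairs, followed by EdU detection. With cytoplasmic markers, a compound that stimulates interstitial cells could advance by mistake.
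5. **Keep the zones apart.** Use 100 × double-positive / total probe-positive nuclei. Vehicle peaks should be only around 0.5% in the border and 2% in the infarct, so pooling could turn a sampling difference into an apparent effect.
6. **Set counting targets beforehand.** Relative error is roughly 1/√k for k positives, and 20% takes about 5,500 border or 1,300 infarct nuclei. Base statistics on animals, since nuclei within a heart are not independent.
7. **Validate the run.** Require labeled interstitial cells as proof of delivery, and nearly blank sham and remote cardiomyocytes as evidence of low background.
8. **Advance compounds whose gain is not explained by a shifted peak.** Check phospho-histone H3 with condensed chromosomes for evidence of mitosis, because extra DNA synthesis need not produce new cells.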